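A procedure can manufacture the molecule that I later think I have discovered. I read today that PCR on entirely unspliced plant bZIP60 template gives a small product of the spliced size, probably because a double hairpin disturbs copying. It looks just like low-level splicing.

Likewise, hydrochloric acid meant to remove a protecting group can replace bromine with chlorine on a very electron-rich ring, probably by reversing the bromination. Proton NMR can miss the impurity. Both treatments alter a susceptible molecule before anyone identifies it.

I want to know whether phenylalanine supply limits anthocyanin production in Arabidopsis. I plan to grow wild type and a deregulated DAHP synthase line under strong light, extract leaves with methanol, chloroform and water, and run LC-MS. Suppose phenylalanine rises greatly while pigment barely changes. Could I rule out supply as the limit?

I too would be treating a reactive mixture as though handling left it unchanged, when new products can masquerade as original ones. Arogenate, abundant in this line, is my hairpin or fragile ring, and the unbuffered extract is my treatment. About half becomes phenylalanine, inflating it up to sixfold. I might dismiss supply using a surplus that the leaf largely never had.

I will prevent the conversion by partitioning with cold 1% 2-amino-2-methyl-1-propanol at pH 10, then resuspending in 80% methanol with 1 mM NaOH. Arogenate also forms phenylalanine ions in the spectrometer, so I will resolve them by HILIC and integrate only the peak matching the phenylalanine standard.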